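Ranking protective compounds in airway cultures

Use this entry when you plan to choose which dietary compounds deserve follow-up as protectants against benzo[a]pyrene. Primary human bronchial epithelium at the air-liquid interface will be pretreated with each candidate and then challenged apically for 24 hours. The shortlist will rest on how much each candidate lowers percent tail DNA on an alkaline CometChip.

Tails form when cells cut out bulky adducts and hydroxyurea (HU) plus cytarabine (AraC) keep the resulting gaps open. Any ranking depends on seeing those breaks above background.

1. Put 0.25 mM HU and 2.5 µM AraC in the basal medium throughout the challenge. This matters most, because the customary 1 mM and 10 µM damage vehicle controls in these cultures. The lower pair leaves them at roughly 20% tail DNA.
2. Keep both inhibitors in every ranking arm. Without them, benzo[a]pyrene looks negative, leaving no response to reduce.
3. Challenge with 0.57 µg/cm². Doses of 0.23 µg/cm² or less give no clear signal, and 1.14 µg/cm² with inhibitors is cytotoxic.
4. Give each candidate a matching control with inhibitors but no benzo[a]pyrene, since background still climbs in some runs.
5. For a new donor or medium, titrate briefly around the pair first, including zero, because the best level may shift.
6. Subtract each arm's own control, and shortlist the candidates that most reduce the net response without cytotoxicity.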